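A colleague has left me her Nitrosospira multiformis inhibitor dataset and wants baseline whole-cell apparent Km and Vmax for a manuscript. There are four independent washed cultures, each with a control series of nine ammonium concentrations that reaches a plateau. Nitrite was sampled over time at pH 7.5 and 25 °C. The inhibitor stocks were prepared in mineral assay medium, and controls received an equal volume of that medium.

Before treating screen controls as a baseline, I need to know what went into them. Dimethyl sulfoxide (DMSO) at 0.1% can lower both parameters by something like 10% to a third with no change in growth, and this organism appears more sensitive than Nitrosomonas europaea. The evidence is limited and inconsistent across labs, so anyone using that solvent should check it against solvent-free curves.

Her stocks were made in medium, however, and the controls received only more medium. They already are solvent-free curves, and I can analyse them as usual.

1. I will obtain each initial rate from the linear part of the nitrite time course and normalize it to the amount of cells in the assay.

2. I will fit v = Vmax × S/(Km + S) by nonlinear regression to each culture separately, using total ammonium for S. I will inspect the residuals as I would for any fit. The series reach a plateau, which helps constrain Vmax.

3. I will state that Km refers to total ammonium. If she also wants it as free ammonia, I will multiply by 1/(1 + 10^(pKa − pH)). With a pKa of about 9.25 at 25 °C and a pH of 7.5, that fraction is about 0.0175.

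4. I will average the four estimates of each parameter and calculate a 95% confidence interval as mean ± t × SD/√n. The cultures are the biological replicates, so n is 4 and t is 3.18.

5. I will send her the means and intervals along with the pH, temperature and rate units, noting that these are apparent constants for whole cells in mineral medium.

The existing controls answer her question, and they need neither a correction nor a repeat experiment.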